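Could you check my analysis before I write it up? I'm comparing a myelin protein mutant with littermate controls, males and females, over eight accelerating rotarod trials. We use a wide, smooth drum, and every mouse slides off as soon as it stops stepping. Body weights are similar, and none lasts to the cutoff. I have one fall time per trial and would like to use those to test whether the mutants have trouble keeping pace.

Your fall times will do the job. They become ambiguous when mice cling and revolve with the rod, because groups can then differ in holding on despite walking equally long. Your mice slide off once they stop stepping, so there is no clinging phase to score.

Model latency to fall by genotype and sex, treating the eight trials as repeated measures. Report the genotype difference with its confidence interval. If mutants fall earlier, describe that as consistent with impaired coordination. Use improvement over trials to address learning as a separate question.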